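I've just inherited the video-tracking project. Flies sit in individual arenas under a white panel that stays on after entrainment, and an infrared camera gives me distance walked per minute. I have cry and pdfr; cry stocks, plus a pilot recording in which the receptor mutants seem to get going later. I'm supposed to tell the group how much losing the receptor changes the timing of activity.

My first instinct is to film more flies at the pilot's setting. But without CRY and PDF signaling, phase depends on brightness, whatever instrument records it. This lag could vanish under stronger light while my controls stay put. I'll run both stocks at 30, 300 and 1,000 lux, measured inside the arenas, and fit cosine peaks on day two, before rhythms fade. Then I'll compare circular means at each level and bootstrap flies to see whether the gap changes. Unless its sign holds throughout, I'll report each result with its intensity.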